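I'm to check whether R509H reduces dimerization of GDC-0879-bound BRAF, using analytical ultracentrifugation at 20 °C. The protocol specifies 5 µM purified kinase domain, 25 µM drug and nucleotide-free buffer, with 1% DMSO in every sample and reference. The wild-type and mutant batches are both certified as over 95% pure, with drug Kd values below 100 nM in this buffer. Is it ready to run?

The usual worry is solvent mismatch, but DMSO is equal throughout. More interesting is that I'm assigning a mutant's behaviour to one defect, when a substitution can damage several functions. R509H also weakens type I inhibitor binding about four- to sevenfold. At a limiting dose it would carry less drug, and I'd exaggerate the interface's direct contribution.

That requires a difference in occupancy, though. Even after every site fills, I'll have 20 µM free drug, at least 200 times either Kd, with no nucleotide competing. Both proteins will be more than 99% occupied, so empty pockets can't explain a substantial difference between them.

I'll spin the samples as specified, compare their sedimentation profiles, and take a smaller dimer fraction in R509H as weaker dimerization of the drug-bound protein.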